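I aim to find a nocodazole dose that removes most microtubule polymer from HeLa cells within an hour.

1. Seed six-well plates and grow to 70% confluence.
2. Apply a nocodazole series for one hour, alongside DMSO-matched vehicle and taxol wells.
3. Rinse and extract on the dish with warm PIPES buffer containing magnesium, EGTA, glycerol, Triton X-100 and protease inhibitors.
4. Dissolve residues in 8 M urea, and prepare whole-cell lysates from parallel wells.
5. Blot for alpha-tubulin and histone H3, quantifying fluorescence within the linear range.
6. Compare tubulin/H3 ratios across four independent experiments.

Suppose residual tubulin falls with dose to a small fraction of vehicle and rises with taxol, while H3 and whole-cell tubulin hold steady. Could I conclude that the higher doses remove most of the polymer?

For that pattern to mislead you, tubulin would have to vanish from the residue of treated wells for some reason other than depolymerisation in the living cells.

The extraction is the likeliest place for this, because neither H3 nor whole-cell tubulin reports whether microtubules survive it. Cold, calcium and dilution of free tubulin can all dismantle polymer after lysis. However, you rinse and extract warm, chelate calcium with EGTA and stabilise the lattice with PIPES, magnesium and glycerol. Any modest remaining loss would also affect the vehicle wells, so it is unlikely to create a large, dose-dependent fall. The rise with taxol further supports the residue tracking polymer.

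Nocodazole is reversible, so some microtubules could regrow during a drug-free rinse. That opportunity ends once Triton releases the soluble tubulin, and regrowth would make the drug look less effective. Soluble tubulin trapped in the residue would bias the result in the same direction. Neither threatens a finding that most polymer has gone.

Treated cells might detach during extraction, taking their tubulin with them, but they would take their nuclei too, and H3 holds steady. One hour is also too short for many loosely attached mitotic cells to accumulate, adding roughly four or five percent of the population. Steady H3 likewise argues against uneven recovery in urea, while unchanged whole-cell tubulin makes degradation an implausible explanation. Working within the linear range deals with distortion of the ratios by saturation.

Finally, the blot averages across cells, so it cannot say whether the remainder represents a few stable microtubules in every cell or a small group of resistant cells. Your claim concerns the overall amount of polymer and holds either way.

I would go ahead as planned. Given those results, you could conclude with good confidence that the higher doses remove most microtubule polymer within an hour, relative to vehicle. The risk of an artefact producing the whole pattern is low, and the most plausible biases would understate the loss.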